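A mouse behaviorist would naturally assume that a rotating rod exposes poor coordination however often it is used. Yet I read that impaired mutants can match normal mice after earlier sessions, possibly because practice lets them compensate.

Fly researchers might likewise expect longer cold to deepen ovarian dormancy. In young females, yolk can become scarce at around three weeks and then return with no rewarming. In both cases the challenge stays the same while its hold on the animal loosens.

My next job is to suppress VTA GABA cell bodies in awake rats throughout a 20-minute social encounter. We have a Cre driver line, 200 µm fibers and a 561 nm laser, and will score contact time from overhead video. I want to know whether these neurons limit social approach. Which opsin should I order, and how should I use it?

Twenty minutes of pumping corresponds to the weeks of cold, and returning spikes to the returning yolk. Contact time could then look as normal as a practiced mutant's balance, and I would wrongly call the neurons irrelevant. Only the pattern is shared, though. Untrained animals help on the rod, but can't prevent fading within one session.

In these neurons in mice, eArch3.0 can weaken within a minute despite its large currents, while eNpHR3.0 can work for half an hour. Nobody knows why, and labs disagree, so in rats this is only a suspicion. I'll order eNpHR3.0, allow at least four weeks, and start at about 10 mW. Since brief flashes can't establish endurance, I'll record pilot rats for all 20 minutes, against unlit encounters, in bins of seconds and then minutes. I'll proceed if the last bins are about as suppressed as the first.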